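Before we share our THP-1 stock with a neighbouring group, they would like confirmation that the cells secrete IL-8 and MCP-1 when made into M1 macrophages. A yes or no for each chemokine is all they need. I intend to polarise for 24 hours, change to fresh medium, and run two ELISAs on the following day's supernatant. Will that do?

Yes, it will. Collecting only after washout becomes a problem when you compare subsets by their effects on fibroblast gel compaction, because differences present in first-day medium can be lost. You only need to detect IL-8 and MCP-1, and both persist after the polarising agents are removed, so an earlier collection is unnecessary. Spin the supernatant to remove cells, prepare a few dilutions to land within each standard curve, and include fresh medium as a blank. Run both ELISAs on the 24–48-hour sample.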